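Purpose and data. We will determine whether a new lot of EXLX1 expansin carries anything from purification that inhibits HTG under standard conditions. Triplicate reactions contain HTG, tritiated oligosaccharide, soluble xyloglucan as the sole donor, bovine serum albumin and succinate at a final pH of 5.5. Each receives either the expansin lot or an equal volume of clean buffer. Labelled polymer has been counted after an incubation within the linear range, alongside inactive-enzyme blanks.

Analysis. We will subtract blanks, divide mean counts with expansin by mean counts with buffer, and report the ratio with its confidence interval. A ratio clearly below 1 indicates inhibition, while a narrow interval around 1 excludes substantial inhibition.

Working at pH 5.5 misleads when the aim is to detect expansin's stimulation of HTG on insoluble cellulose, which is faint there and strongest at 4.5. Our donor is soluble xyloglucan, on which that stimulation does not occur. HTG's optimum is therefore appropriate, and the data will be analysed as collected.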